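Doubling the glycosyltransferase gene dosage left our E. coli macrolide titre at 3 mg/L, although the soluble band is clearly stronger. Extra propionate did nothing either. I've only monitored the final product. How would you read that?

My best bet is that TDP-sugar supply is limiting. More soluble transferase with no gain argues against enzyme amount, and the propionate result fits, although product titre alone can't exclude the synthase.

Measure the aglycone by LC-MS in both pellet and supernatant, using retained samples if you have them.

- If aglycone accumulates, suspect sugar supply first. Delete the host pathways competing for the common TDP-keto sugar precursor (rmlC, wecDE and vioAB, where present), then raise expression of the sugar pathway, including RmlA and RmlB, which make that precursor. Also check whether your transferase needs an auxiliary protein, as DesVII needs DesVIII, because extra enzyme does little without its partner.
- If aglycone is scarce, sugar supply may still matter, because adding sugar genes can itself depress polyketide output. Compare molar product plus aglycone with a matched strain lacking those genes. If yours makes far less, test the same deletions, though the gain will depend on your pathway. If output is similar, look upstream at soluble synthase, Sfp activity and extender supply. Extra propionate only helps if PrpE and propionyl-CoA carboxylase can convert it. Try gentler induction at 18 to 22 °C.
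- If other glycosides or breakdown products accumulate, boost the incomplete tailoring step or harvest earlier, respectively.

In the next run, feed 20 to 50 mg/L aglycone, if you can get some, alongside an unfed control and sample daily. More product means polyketide supply is limiting, though the sugar pathway could still be why. No change points to the sugar side, provided the aglycone gets in. Use the original transferase dosage for this, since the extra copy may only add burden.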